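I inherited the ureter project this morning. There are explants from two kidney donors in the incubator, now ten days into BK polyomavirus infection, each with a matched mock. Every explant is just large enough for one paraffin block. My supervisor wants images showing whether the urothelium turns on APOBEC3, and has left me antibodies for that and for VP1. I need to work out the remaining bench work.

My instinct is to fix on Friday, since there should be viral protein by two weeks. But that would only establish infection. Resting urothelium can be full of VP1 at that point while APOBEC3 is barely detectable. I need the destructive phase, when the lining isolates infected cells and ejects them, so I will wait eleven more days and fix everything on day 21.

Will I lose the interesting cells by waiting? Many infected cells should still be there, and the places where they are leaving are exactly what I need to photograph.

I will section at several depths and look for inclusions, disintegrating nuclei and VP1-positive cells lifting away. On double-stained slides, I will keep three tallies against mock: infected cells, VP1-negative cells beside them, and cells far away. I expect the second group to hold most of the APOBEC3.

Nobody has established that three weeks is optimal, so morphology must be my check. Unless I have late foci and a positive control that stains, I will record a blank slide as inconclusive.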